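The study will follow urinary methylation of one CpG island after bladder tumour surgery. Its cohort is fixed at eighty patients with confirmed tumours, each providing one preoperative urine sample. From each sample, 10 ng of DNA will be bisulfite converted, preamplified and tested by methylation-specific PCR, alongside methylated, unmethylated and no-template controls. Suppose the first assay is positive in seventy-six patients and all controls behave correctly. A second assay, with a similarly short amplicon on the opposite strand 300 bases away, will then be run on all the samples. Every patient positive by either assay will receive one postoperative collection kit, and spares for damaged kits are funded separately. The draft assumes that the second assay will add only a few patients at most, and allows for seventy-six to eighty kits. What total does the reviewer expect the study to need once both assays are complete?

Seventy-six patients already qualify for a kit, and a negative second result cannot remove them, because a positive in either assay is sufficient. Only the four remaining patients can change the total, however much the assays disagree across the cohort.

There are real reasons for disagreement. Bisulfite treatment leaves the two strands noncomplementary, so the assays read separate templates, and methylation can differ between sites 300 bases apart. Conversion also breaks and loses DNA. Ten nanograms represents only about three thousand genome copies before those losses, and tumour DNA may be a small share of it. A scarce methylated target could therefore survive for one assay and be missing for the other. The similarly short amplicons make a large difference from fragmentation unlikely, but the second assay could still detect some of the four. It could equally miss them all if their tumours shed little DNA or leave this island unmethylated.

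Could false positives upset the estimate? Incomplete conversion can mimic methylation, and preamplification increases the risk of carryover. The correctly behaving controls argue against a general problem in the first assay, although they cannot vouch for the second. Yet even a second assay that called every sample positive would bring the total only to eighty. One that failed completely, perhaps because preamplification did not cover its strand, would leave it at seventy-six. Those faults would matter for interpreting methylation, but neither would take the order outside its allowance.

Nothing else in the design creates additional demand. The cohort is fixed, each patient supplies one sample, and a patient positive in both assays still receives one kit. Replacements for damaged kits have their own funding.

The reviewer expects seventy-six to eighty kits, with seventy-seven or seventy-eight a reasonable guess. The exact figure is uncertain because nothing shows why those four samples were negative, but the range is guaranteed by the eligibility rule and the size of the cohort. The draft allowance is correct and should stand without further testing or contingency.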